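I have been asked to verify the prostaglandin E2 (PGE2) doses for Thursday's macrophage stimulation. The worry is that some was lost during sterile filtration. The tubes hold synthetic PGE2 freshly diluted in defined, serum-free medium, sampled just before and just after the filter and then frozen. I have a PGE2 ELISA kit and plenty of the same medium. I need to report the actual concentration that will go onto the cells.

I should run the ELISA as usual, with standards in matching medium, and report the dilution-corrected concentrations. Dividing the filtered value by the unfiltered one gives recovery.

Would anything inflate those numbers? Medium from activated macrophages can read high, probably because the antibody also detects their other cyclooxygenase products. Findings on that are mixed, so with such samples I would check the kit against isotope-dilution liquid chromatography with tandem mass spectrometry. But my tubes were filled before any contact with cells. PGE2 is their only prostaglandin, so the kit will do.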